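Staining intact cells should sort antibody fragments into those that bind a receptor's exterior and those that don't. Some, however, need a drug lodged in the receptor, which can provide additional contact. Without it, they land in the wrong group.

Likewise, a protein fragment with two binding motifs can lose most of the weaker one's engagement after being unfolded during purification, possibly because structure that positioned it stays lost. Each poor signal may reflect something missing around the site under test.

**Exercise**

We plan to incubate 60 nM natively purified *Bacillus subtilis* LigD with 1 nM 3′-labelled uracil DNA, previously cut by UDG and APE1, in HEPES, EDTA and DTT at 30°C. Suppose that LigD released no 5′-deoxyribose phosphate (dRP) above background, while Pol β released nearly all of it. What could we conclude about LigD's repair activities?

**Solution**

One step has been separated from a multistep process, so any support created by an earlier step is missing, and activity may be understated. Here the DNA retains a one-nucleotide gap. The absent nucleotide resembles the drug, and the abutting ends it would create probably provide positioning, like the fragment's local structure. Pol β accepts gaps, so its success cannot justify declaring LigD lyase-free.

We could conclude only that LigD fails under these conditions. It needs the gap filled before release is detectable, even though cleavage is metal-independent. Repeat with 0.6 mM MnCl₂ and no excess EDTA, comparing no nucleotide with 10 µM templated dNTP or NTP. Also test a pre-filled nick bearing a dangling dRP, which needs neither addition.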